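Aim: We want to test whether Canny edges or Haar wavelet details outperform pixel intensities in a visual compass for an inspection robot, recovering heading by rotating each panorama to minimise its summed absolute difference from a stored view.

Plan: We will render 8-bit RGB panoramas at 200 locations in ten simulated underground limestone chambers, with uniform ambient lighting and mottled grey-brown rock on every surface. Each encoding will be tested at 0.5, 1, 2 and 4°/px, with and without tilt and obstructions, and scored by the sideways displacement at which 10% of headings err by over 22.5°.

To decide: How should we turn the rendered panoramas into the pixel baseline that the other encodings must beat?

Our chambers contain the same grey-brown rock on every surface, so the red, green and blue channels should rise and fall largely together. Collapsing them to grey could handicap a baseline outdoors, where colour separates sky from ground or vegetation from soil. Here the heading information should lie almost entirely in the light and dark mottling, which greyscale preserves. Keeping all three channels would triple the input for little expected gain, and the exact channel weights are unlikely to matter.

We might also worry that raw intensities make too easy an opponent, because edges and wavelet details discount broad changes in brightness. That would be a serious concern with a lamp moving on the robot or with changing exposure. Under our uniform ambient lighting, though, a patch of rock should keep its brightness between the stored and displaced views. There is also no bright sky to dominate the difference when the camera tilts. Local contrast normalisation therefore has little to correct, and it would turn the baseline into something resembling the detail encodings, blurring the comparison we want.

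The rock may occupy a fairly narrow range of grey values, but stretching every image by the same factor only rescales the summed absolute difference and leaves the best heading unchanged. Equalising each panorama separately could do harm, since an obstruction would alter the histogram and so change the values assigned to unchanged rock. Fine mottling could alias at 4°/px if we simply skipped pixels, but ordinary area averaging largely deals with that. Any texture lost through averaging is part of the resolution effect we mean to measure.

We can be fairly confident that the plain baseline is the fair one for these scenes. We will convert each panorama to greyscale with the usual weights of 0.299, 0.587 and 0.114, area-average it to each resolution, and compare those intensities directly, computing the Canny and Haar encodings from the same grey images.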